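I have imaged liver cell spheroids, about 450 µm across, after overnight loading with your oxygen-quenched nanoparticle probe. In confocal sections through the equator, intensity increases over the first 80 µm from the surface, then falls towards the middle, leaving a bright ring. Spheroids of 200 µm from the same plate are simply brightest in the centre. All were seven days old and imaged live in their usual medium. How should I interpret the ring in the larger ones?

The outer rise probably reflects falling oxygen, but the dim centre is unlikely to mean oxygen recovers. There are three plausible causes, likeliest first:

- Scattering loses much of the signal at 225 µm depth. A reference dye or lifetime imaging largely compensates.
- Particles may not reach the core overnight, so add them during spheroid formation.
- A necrotic core may retain little probe, in which case use smaller or younger spheroids.

Block respiration with about 1 µM antimycin A and reimage. A persistently dark centre confirms a cause other than oxygen. Cryosections then separate the three: even probe distribution implicates scattering, an unlabelled healthy core means poor penetration, and disintegrating nuclei suggest necrosis. Meanwhile, avoid converting core intensities to oxygen or treating the ring as the oxygen minimum.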